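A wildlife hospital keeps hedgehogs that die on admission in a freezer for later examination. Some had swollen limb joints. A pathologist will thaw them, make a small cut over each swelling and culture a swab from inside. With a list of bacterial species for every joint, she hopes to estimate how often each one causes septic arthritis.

Most people would flame the skin and count every isolate. Consider, though, how an isolate arises. Let p be the probability of recovering a species from true infection, and c the probability of introducing it from skin. Assuming independence, its observed frequency is

f = p + (1 − p)c.

Thus f approximates p only when c is small. Thawed skin works against this, because bacteria have had time to grow and hair shields them from short heating.

The first task is therefore to lower c with a liquid that reaches sheltered surfaces. Clean the site, apply 70% alcohol, let it evaporate and remove the supplies. Then flame for 2–4 seconds, cut with a sterile blade and swab without touching skin. Mixed growth may roughly halve, although that is an uncertain extrapolation from piglets and should be checked against her own plates.

Since c stays well above zero, the second task is to estimate it. Sample an identically prepared, normal-looking joint first. There p should be low, so f approximates c, though hidden infection can inflate it. A clear excess in swollen joints points to a cause.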